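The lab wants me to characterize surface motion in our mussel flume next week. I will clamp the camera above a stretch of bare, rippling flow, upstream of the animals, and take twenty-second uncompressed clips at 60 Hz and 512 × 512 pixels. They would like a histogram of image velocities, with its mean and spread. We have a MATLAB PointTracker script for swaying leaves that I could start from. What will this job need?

The tracker settings need my attention first. The leaf script uses a 31 × 31 window, three pyramid levels and a 0.25-pixel forward-backward tolerance. Those suit leaves, but my flume view will have no distinct objects. On that sort of water, this Kanade-Lucas-Tomasi setup throws points large distances by mistake, and most tracks fail the tolerance. My histogram could have invented extremes, or too little in it to be useful.

So my first edit is BlockSize [129 129] together with NumPyramidLevels 1. I can expect fewer false jumps and a slower run, and I will book the workstation accordingly. My camera format and flowing surface fall within the experience behind this remedy, and nobody is asking for fine local detail, so I can apply it directly.

My second edit is MaxBidirectionalError 8. I should not describe eight as the ideal, since it is simply known to be usable and a smaller value might serve as well. Its purpose is to leave me enough tracks. It does nothing for their accuracy.

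To collect the data, I will pick minimum-eigenvalue features on many frames across each clip. I will follow every feature through the next 32 frames and, separately, the preceding 32. With the positions arranged from earliest to latest, v(t) = x(t+1) − x(t) gives pixels per frame, and I can pool those values for the histogram, mean and standard deviation.

I also need an explicit selection rule. With insects, restricting the analysis to complete, filtered tracks can shrink the velocity standard deviation by around a third, so my spread may depend on selection too. I will keep complete tracks that pass the tolerance and say so in the caption. The axis will read "image velocity," because the ripples may travel differently from the water.

That settles it. I will save a flume version of the script with the 129-pixel window, one level and the 8-pixel tolerance, and run every clip through it.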